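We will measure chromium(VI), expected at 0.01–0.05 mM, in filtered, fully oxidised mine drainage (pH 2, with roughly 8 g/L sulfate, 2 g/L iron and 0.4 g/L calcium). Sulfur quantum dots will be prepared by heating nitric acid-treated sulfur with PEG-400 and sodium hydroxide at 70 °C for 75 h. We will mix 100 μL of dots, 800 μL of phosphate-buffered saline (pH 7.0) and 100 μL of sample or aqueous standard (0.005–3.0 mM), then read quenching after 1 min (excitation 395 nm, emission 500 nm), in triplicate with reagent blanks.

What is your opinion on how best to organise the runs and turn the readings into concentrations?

If I imagine clean blanks, tight triplicates and a good calibration giving wrong concentrations, I look for what those controls never contained, which is the drainage itself. Its 2 g/L of iron is about 36 mM, essentially all ferric, and roughly 700 to 3,600 times the chromium.

After mixing, I have 3.6 mM iron against only 1 to 5 μM chromium(VI). Iron that was soluble at pH 2 meets neutral phosphate and precipitates as ferric phosphate and hydroxide within the reading time, so earlier filtration won't help. The suspension will scatter and absorb the 395 nm excitation and may adsorb dots. Released acid will also strain ordinary PBS. Chromate dims these dots largely by absorbing excitation light, and I estimate its absorbance here at only roughly 0.01 or less per centimetre. Even slight cloudiness would exceed that. Calcium and sulfate worry me much less, since neither absorbs appreciably there or quenches efficiently.

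Could I correct for the iron? Standard addition corrects a changed slope, but would still count iron's background dimming as chromium. Precipitating and filtering the iron first could help, although fresh ferric solids can carry chromate with them, giving a low result instead.

I therefore wouldn't convert these readings using aqueous standards, as they will most likely greatly overestimate chromium whatever the run order. I would first run a chromium-free mock drainage, alone and spiked with 0.01 and 0.05 mM. To pursue the dots, remove iron under alkaline conditions, filter, readjust the pH and check recovery of spikes added before treatment. Then fit F₀/F against identically treated matrix standards over about 0.005 to 0.1 mM, bracketing samples with matrix blanks. If the lowest spike isn't resolved, which is quite possible, use ion chromatography with post-column diphenylcarbazide detection. Your 0.5 to 2.6 mg/L leaves ample room to dilute the matrix for that.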